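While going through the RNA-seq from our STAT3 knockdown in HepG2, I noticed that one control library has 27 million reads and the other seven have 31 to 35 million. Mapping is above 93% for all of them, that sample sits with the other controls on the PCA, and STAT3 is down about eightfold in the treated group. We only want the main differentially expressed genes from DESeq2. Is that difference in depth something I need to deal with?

No, that difference is ordinary variation between libraries, and 27 million reads is plenty for finding the main differentially expressed genes. DESeq2 corrects for depth through its size factors, so keep the sample and don't downsample the others. The mapping rates, PCA and eightfold drop in STAT3 all say you can go ahead.

For the analysis itself:

- Supply raw counts, or import them with tximport if you used Salmon or kallisto. TPMs and other normalised values aren't suitable input.
- Remove barely expressed genes. With four samples per group, keeping those with at least 10 counts in at least four samples is sensible.
- Set the control as the reference level, and include batch in the design if the replicates were prepared as matched sets on different days.
- Use an adjusted p value below 0.05, and rank the hits by fold changes shrunk with lfcShrink, so that noisy, low-count genes don't dominate. If the list is unwieldy, test against a minimum effect with lfcThreshold, for example 0.58 for a 1.5-fold change.

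STAT3 should come out with a log2 fold change near minus 3, which is a handy check that the comparison runs the right way round. Classic targets such as SOCS3 may move only modestly if the cells weren't stimulated with IL-6.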